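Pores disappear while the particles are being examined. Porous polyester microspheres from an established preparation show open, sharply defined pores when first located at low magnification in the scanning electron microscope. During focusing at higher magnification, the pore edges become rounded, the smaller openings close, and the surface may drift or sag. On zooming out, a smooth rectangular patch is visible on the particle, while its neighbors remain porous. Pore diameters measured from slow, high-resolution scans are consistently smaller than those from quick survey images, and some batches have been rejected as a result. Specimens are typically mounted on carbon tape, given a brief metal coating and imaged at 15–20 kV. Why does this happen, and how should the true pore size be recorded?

The electron beam is heating and damaging the polymer. Polyesters conduct heat poorly, and some, such as PLGA, soften at only 40–50 °C, so the pores close where the beam dwells. The rectangle marks the scanned area.

Image at 2–3 kV with a low probe current, around 10–30 pA. Dry the particles thoroughly, sputter about 10 nm of gold/palladium in short bursts with rotation, and ground them well. Focus on a neighboring particle, then capture a fresh area using averaged fast scans.

Measure pores from these first exposures, and confirm that a repeat image gives the same diameters. If they still shrink, reduce the magnification or use a cooled stage. Remeasure the rejected batches on fresh stubs, since they may well be within specification.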